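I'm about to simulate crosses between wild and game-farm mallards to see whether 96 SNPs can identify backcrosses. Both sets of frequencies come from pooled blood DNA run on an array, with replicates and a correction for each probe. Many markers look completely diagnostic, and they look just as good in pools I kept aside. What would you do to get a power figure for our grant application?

Allow for pooling first, because it can inflate divergence in your spare pools too. Some "diagnostic" markers may hide rare shared alleles. Type some pooled birds individually and compare panel Fst both ways against the same reference. Provisionally replace 0 and 1 with 0.025 and 0.975. In both populations, replace each frequency f with the first Beta(kf, k(1 − f)) draw closer to the other population. Start at k = 200, decreasing it until Fst falls by at least the measured inflation. Then simulate, describing the power as a cautious, heuristic estimate unconfirmed in real hybrids.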